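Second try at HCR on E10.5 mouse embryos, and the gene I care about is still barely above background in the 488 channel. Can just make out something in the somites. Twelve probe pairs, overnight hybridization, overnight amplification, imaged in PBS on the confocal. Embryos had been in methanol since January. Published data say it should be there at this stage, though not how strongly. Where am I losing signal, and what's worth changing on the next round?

Most likely you're losing contrast to autofluorescence, which is strong at 488 in E10.5 embryos, and twelve pairs give little signal to overcome it. Move the gene to 647 first. You only need new hairpins for the same initiator.

Next, increase to 25 to 40 pairs if the transcript allows, and raise the probe from the usual 4 nM to about 16 nM. Your overnight incubations are already long enough.

Imaging in PBS also costs signal with depth, so clear in Ce3D or a fructose and glycerol solution. Poor penetration is the other candidate. Start with 10 µg/ml proteinase K for about 15 minutes at room temperature, postfix, and puncture or bisect the embryos. Months in methanol are normally fine at minus 20°C.

To separate these, first image an unstained embryo at your current settings, because the somite signal could itself be autofluorescence. On the next round, include a hairpin-only embryo and add a proven probe at 546, with each hairpin snap-cooled separately. A bright control throughout points to low abundance or your probe set. A control that is bright only at the surface points to penetration or clearing, and one that is weak everywhere points to reagents or RNA quality, so try freshly fixed embryos.

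If it's still marginal, use RNAscope on sections through the somites.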